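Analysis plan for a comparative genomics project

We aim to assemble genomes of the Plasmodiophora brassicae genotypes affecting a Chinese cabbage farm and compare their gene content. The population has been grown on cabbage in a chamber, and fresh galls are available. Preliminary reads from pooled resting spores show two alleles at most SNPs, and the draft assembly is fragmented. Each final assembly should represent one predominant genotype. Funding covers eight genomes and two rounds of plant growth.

Each sequenced isolate will descend from the full spore content of one host cell. Single-spore infections fail too often for our schedule. A whole cell establishes far more reliably and, despite holding thousands of spores, usually yields a nearly pure isolate, apparently because one genotype dominates it.

Support for this is confined to fresh, chamber-grown canola galls, so our first growth round will transfer the population to susceptible canola. We will digest mature, undecayed galls with 1% cellulase and 0.5% pectolyase in protoplast buffer for 90 minutes. Individual unbroken cells will be rinsed free of external spores, disrupted gently with beads, and each applied to its own pot of three seedlings. Spare pots will cover failures.

After five weeks, purified spores from the parent and every candidate will be sequenced to at least 40×. Identical filters will require depth of at least 10 and count mixed calls at minor-allele frequencies of at least 5%. Only candidates whose mixed SNPs make up about 1% or less of called SNPs will be assembled. We will not describe them as clonal.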